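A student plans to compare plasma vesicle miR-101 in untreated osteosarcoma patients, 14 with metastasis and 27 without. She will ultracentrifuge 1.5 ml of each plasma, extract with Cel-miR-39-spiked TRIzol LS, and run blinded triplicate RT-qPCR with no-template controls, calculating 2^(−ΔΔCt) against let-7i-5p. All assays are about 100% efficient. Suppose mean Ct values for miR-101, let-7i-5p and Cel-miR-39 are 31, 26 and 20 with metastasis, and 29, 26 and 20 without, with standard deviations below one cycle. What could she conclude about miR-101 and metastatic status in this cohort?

Let's put the differences on the board. With metastasis, ΔCt is 31 minus 26, or 5, and without it, 29 minus 26, or 3. That gives us a ΔΔCt of 2 and a relative level of 0.25.

Could let-7i-5p be creating the difference? It would need to shift by two cycles, yet it reads 26 in both groups. The spike also reads 20 in both, so extraction and amplification look comparable, and the plasma volumes match. We get the same fourfold difference using either reference or the raw Ct values. The spike cannot track pelleting losses, but these would have to be fourfold greater in one group and be offset by a matching rise in let-7i-5p, which is implausible.

Are we running out of template at Ct 31? If a single copy appears at roughly cycle 37 or 38, we have around 100 copies per reaction, against 400 at Ct 29. Sampling noise is then about 10%, or 0.15 cycle, which is tiny beside a two-cycle gap, assuming clean no-template controls. Between patients, a ΔCt standard deviation of about one cycle gives a standard error near 0.33 for the group difference. We get a rough 95% interval of 2.5-fold to 6.5-fold.

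She can conclude that, in this cohort, miR-101 in the plasma vesicle pellet is about fourfold lower in patients with metastasis, and that normalisation does not explain it. This association makes it a candidate marker, although it does not show that low miR-101 causes metastasis or predicts later spread.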